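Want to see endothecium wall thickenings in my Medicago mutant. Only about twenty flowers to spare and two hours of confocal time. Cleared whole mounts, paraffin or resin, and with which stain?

I'd use cleared whole mounts, with ClearSee and basic fuchsin. You see the thickenings face on across the anther and lose little material.

Take six mutant flowers from just before and just after anthers normally open, plus matched wild type. Medicago sheds while still in bud, so work out staging and practise on wild type first. Remove the keel and fix the staminal tube in 4% paraformaldehyde in PBS for an hour, with gentle vacuum. Wash, then clear for three to seven days. Stain overnight in 0.2% basic fuchsin in ClearSee, wash in several changes of ClearSee over a few hours, and mount in it with a spacer. Leaving the anthers on the tube until mounting makes them much harder to lose.

Excite at 561 nm and collect at 600 to 650 nm, using a 40x objective and roughly 1 µm steps. Set exposure on wild type and keep it fixed. Mark anther positions beforehand, and two hours should cover a dozen stacks.

Unlignified thickenings could look absent with fuchsin, so counterstain cellulose before mounting with 0.1% Calcofluor White for 30 minutes, wash, and image sequentially at 405 nm.

Keep the remaining flowers for resin, cutting 2 µm sections for toluidine blue if you need wall thickness or the layers look abnormal. Paraffin is better suited to large developmental series.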